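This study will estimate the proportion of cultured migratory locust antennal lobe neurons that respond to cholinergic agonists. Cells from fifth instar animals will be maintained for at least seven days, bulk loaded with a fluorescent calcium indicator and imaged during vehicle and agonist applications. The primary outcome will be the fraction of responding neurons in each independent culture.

The outcome requires a working indicator in every counted cell. Several widely used AM ester dyes yield little usable cytosolic signal in these neurons, so adopting another insect's protocol could turn responders into apparent nonresponders. We will use Cal-520 AM, which works in this preparation.

Cultures will be washed for 10 minutes in L15 containing 10 mM HEPES at pH 7.3, then loaded in that medium with 8 µM dye for 90 minutes at 30 °C. Every recording will close with the ionophore calcimycin, at 5 µM in calcium-containing medium.

Analysis will begin with this final application. Cells with a clear calcimycin rise will be eligible, and will count as responders if their agonist signal clearly exceeds vehicle and baseline noise. Other eligible cells will be reported as having no detectable response, since the ionophore does not establish sensitivity to small transients.

Cells lacking a calcimycin rise will be tallied separately as uninterpretable. For each culture, we will report that tally and calculate the outcome as responders divided by eligible cells.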